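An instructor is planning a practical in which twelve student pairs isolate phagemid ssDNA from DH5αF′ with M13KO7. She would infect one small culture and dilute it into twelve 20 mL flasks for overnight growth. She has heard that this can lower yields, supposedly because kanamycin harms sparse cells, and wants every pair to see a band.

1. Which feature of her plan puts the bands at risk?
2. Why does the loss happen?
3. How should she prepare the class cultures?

1. The cells are diluted after receiving helper. In DH12S, that can abolish detectable ssDNA, and additional M13KO7 does not bring it back. Infecting at OD600 0.1 instead of 0.6 also cuts yield several-fold. DH5αF′ may well respond similarly.

2. Her explanation is a candidate, since sparse cells might withstand infection and selection poorly. It could instead be that the helper replicates too weakly to maintain output through repeated divisions. She should teach both as hypotheses, and her choice of procedure depends on neither.

3. Because laboratories have had differing results, she should rehearse with her own strain. She infects two 20 mL cultures at OD600 0.1 and two at 0.6, with three phage per cell, and dilutes part of each dense one after two hours. Following overnight selection, she precipitates equal volumes of supernatant, digests with proteinase K, and compares gel bands. Similar bands let her keep her plan. If dense, undiluted cultures do best, she grows 240 mL to 0.6, infects it, and divides it among the twelve flasks without adding medium.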